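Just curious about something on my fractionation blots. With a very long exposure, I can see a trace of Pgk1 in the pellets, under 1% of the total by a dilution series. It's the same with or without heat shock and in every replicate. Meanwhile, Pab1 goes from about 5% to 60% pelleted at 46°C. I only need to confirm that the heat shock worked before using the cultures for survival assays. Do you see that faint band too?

A faint Pgk1 band in the pellet is normal on a very long exposure, and your heat shock clearly worked. Pab1 going from about 5% to 60% pelleted is the response you want at 46°C, while Pgk1 staying over 99% soluble shows that the shift isn't due to general carryover or poor lysis.

Pgk1 is so abundant that a little supernatant trapped in the pellet or left on the tube wall is enough to give a band. The same trace in every replicate, with or without heat, fits that well, so there's no need to add washes or repeat anything.

Keep an unsaturated exposure for your records and go ahead with the survival assays.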